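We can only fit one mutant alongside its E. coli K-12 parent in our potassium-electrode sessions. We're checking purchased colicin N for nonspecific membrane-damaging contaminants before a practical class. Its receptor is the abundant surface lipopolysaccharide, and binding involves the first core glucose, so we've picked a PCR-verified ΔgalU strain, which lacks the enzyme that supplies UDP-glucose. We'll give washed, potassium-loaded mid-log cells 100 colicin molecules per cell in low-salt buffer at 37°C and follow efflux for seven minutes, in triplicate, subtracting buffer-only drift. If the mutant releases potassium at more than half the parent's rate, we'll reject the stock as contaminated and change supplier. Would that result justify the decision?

The rejection rule assumes that pure colicin N would cause little efflux from the mutant. Triplicates and drift subtraction address noise and spontaneous leakage, and seven minutes is reasonable for a fast pore former. The main question is whether the toxin can still reach the mutant's inner membrane.

It must first bind lipopolysaccharide. PCR establishes that galU is gone, but the deletion removes a supply of UDP-glucose while leaving the transferase, WaaG, in place. Any UDP-glucose made by another route, such as side activity of a related enzyme, can still enter the core. The genotype therefore does not establish that every core lacks glucose.

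Would a trace matter? A cell carries roughly a million or more lipopolysaccharide molecules. If only 1% acquired that glucose, there would be about 10,000 receptors for 100 colicin molecules, and even 0.1% would leave a tenfold excess. Binding could slow, but low salt also favours electrostatic association with the surface.

Bound toxin then needs a porin, chiefly OmpF, and TolA. Core truncation can reduce OmpF levels, but that protein is also abundant, and the Tol machinery remains. Once inside, a single channel can drain much of a cell's potassium. Efflux therefore need not fall in proportion to receptor number, and a mutant missing nearly all its receptor could plausibly exceed half the parental rate with perfectly clean toxin. Residual glucose is unmeasured here, but nothing in the plan excludes it.

A better comparator would block an essential step regardless of surface binding. Deleting tolA prevents import while leaving cells susceptible to nonspecific membrane damage, although their fragile envelope could complicate potassium loading.

The proposed result would not justify changing supplier. I recommend using ΔtolA as the single mutant, confirming in the buffer-only runs that it loads and retains potassium, and judging the stock on that comparison.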